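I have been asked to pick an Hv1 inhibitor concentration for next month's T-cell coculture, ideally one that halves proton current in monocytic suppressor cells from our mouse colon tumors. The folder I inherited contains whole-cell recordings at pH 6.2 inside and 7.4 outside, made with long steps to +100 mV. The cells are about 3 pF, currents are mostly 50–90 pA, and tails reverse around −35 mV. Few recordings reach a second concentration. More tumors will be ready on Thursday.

These traces arise from a small proton current added to seal leak. Leak pulls tail reversal toward zero, so −35 mV does not rule out Hv1, and demanding −71 mV would cost me genuine cells. Uncorrected leak would also look like drug-resistant current and push my chosen concentration too high.

Long steps may be shortening the recordings, though that evidence is thin, so I will track survival. On Thursday I will hold at −80 mV and ramp from −60 to +150 mV over two seconds, every 15 seconds. I will fit I = aV + b to each sweep's linear, subthreshold segment from −60 to −30 mV, subtract it throughout, and average three stable readings near +145 mV.

I will keep stable cells whose current clearly exceeds subtraction error and shrinks reversibly at bath pH 6.4, 6.2 and 5.7. Each gets one or two concentrations at pH 7.4, then 200 µM ClGBI as confirmation. Pooling plateau I(drug)/I(baseline) against time-matched vehicle gives my halfway concentration. I will label it apparent, because slowed gating can resemble block on ramps.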